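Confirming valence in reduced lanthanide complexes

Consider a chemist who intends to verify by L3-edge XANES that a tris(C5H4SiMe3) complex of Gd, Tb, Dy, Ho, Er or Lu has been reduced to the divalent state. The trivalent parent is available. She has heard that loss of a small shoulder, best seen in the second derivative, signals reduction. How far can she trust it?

The customary test looks for a white line lowered by 7–8 eV, but that shift requires the electron to enter 4f. Here it enters 5d, giving about 2 eV for lutetium and no more than 1 eV for the others. Sound samples therefore appear oxidized.

Within this family, the shoulder is a serviceable guide to which state predominates, although some trivalent impurity can pass undetected. Record the product, its parent and a 1:1 mixture against a single foil, combining vacuum, an unfocused beam and 8–100 K. Obtain second derivatives on a common grid with equal smoothing. A minimum 2–3 eV below the white line marks the parent, weakens in the mixture and is lost on reduction.

Two controls, both practical for holmium, strengthen the assignment. UV-vis spectra taken before and after XANES, without air contact, indicate loosely how much survived. Deliberate air exposure should then lift the white line to the trivalent energy, by roughly 0.5 eV for holmium.

With the minimum gone and both controls satisfied, she should accept the product as predominantly divalent.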